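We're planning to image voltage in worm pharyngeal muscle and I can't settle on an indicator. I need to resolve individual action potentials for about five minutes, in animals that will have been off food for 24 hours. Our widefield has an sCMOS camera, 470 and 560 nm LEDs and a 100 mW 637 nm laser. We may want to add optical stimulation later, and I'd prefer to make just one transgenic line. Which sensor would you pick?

I'd pick QuasAr2 under the myo-2 promoter. QuasAr sensors have resolved pharyngeal action potentials, bleach slowly, and suit your 637 nm laser, leaving 470 nm free for stimulation. The catch is that they need all-trans retinal, which normally arrives with the food you're removing.

1. Raise the worms in darkness on OP50 with retinal. Arch, the parent of QuasAr2, keeps working for a day or more once loaded, so this may be enough. That's less certain for QuasAr2 in starved worms, so compare fed and starved signals early, and add about 100 µM to the unseeded starvation plates if the signal drops.
2. Concentrate the laser into a spot 100 to 150 µm wide, aiming for 1 to 2 W/mm², because the sensor is dim. Use a high-NA 40x objective and an emission filter near 700 nm.
3. Immobilize with polystyrene beads on agarose pads. About 10 mM serotonin sustains pumping, but it mimics food, so omit it if the starvation response is your question.
4. Record a cropped field at 200 to 500 frames per second. A blue or green tag on the sensor helps you find it and check movement artifacts.

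If you know which cells you'll stimulate, include ChR2 in the same line now, since it barely responds to 637 nm.

ASAP3 is the better choice if starvation plates must be free of retinal and you can't risk relying on preloading. It is brighter and needs no cofactor, but bleaches faster, and its blue excitation also activates channelrhodopsins, including Chrimson.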